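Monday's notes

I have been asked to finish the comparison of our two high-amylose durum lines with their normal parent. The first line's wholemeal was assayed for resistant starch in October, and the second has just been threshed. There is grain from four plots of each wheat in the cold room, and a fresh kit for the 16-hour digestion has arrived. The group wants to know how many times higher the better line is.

A fresh kit may mean a different pancreatic α-amylase lot, so I cannot just append new values to October's. That change alone could double a wholemeal reading. Passing controls would not reassure me, and neither would purified starch, since both can hold steady while flour values move.

I will therefore start again with all three wheats. I will write down the lot on the enzyme bottle, set enough aside, mill all twelve plot samples alike and digest them together, correcting for moisture. Stored normal and high-amylose wholemeals will accompany the kit controls in each run.

Would that settle the fold difference? It would give me the ratio for that lot only. The two lines might respond unequally to another, so I need to order a second lot today and repeat everything with the remaining reagents unchanged.

I expect a large advantage over the parent to survive, but the gap between the lines may not. If the ratios disagree, the group gets both, with only the conclusion they share. I have no grounds for calling either lot the correct one.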